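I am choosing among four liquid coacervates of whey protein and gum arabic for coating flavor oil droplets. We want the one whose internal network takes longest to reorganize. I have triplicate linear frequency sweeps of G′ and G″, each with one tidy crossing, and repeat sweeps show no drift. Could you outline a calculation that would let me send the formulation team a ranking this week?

A quick ranking by inverse crossover frequency could put your slowest coacervate last. If a blend has a fast relaxation whose viscosity is more than about one quarter that of its network relaxation, the crossing mainly reflects the fast process. The resulting time can be more than ten times too short, while another blend's is nearly right. A tidy crossing does not tell you which case you have.

For each blend, fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] in a single regression with two components. Express ω in rad/s, use log residuals, and give both equations the same nonnegative viscosities ηᵢ and times τᵢ. Retain one component where it describes the data adequately.

Choose by the longer time, τ₁, after confirming that your sweep covers 1/τ₁. Resample the replicates for error bars and leave close contenders unranked. Include the shorter time and the viscosity ratio in your table. If the residuals reveal a broad or power-law spectrum, tell the team that this blend may have no single reorganization time.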